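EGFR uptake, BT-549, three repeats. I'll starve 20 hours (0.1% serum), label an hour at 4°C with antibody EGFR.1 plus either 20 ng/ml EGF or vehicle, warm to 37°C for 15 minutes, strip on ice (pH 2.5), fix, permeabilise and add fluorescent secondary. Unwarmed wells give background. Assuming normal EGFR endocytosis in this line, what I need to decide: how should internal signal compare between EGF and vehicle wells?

Let's follow one receptor through the experiment. After 20 hours in low serum, it is probably sitting unoccupied on the surface. We chill the cell, endocytosis essentially stops, and the antibody binds. Could that antibody keep EGF out? A ligand-blocking clone would flatten our comparison, but EGFR.1 binds the extracellular domain without blocking EGF. At 20 ng/ml, roughly 3 nM, EGF should occupy a substantial share of receptors within the hour.

Now we warm the cell. Membrane traffic resumes within minutes, and an occupied receptor signals, recruits adaptors and enters at very roughly 10 to 30% per minute. An unoccupied one enters at a few percent per minute at most and tends to recycle. We should ask whether our bivalent antibody could drive uptake itself by pairing receptors. It might raise the baseline, but both groups carry it, and to erase the difference it would have to drive entry nearly as fast as EGF does. A single monoclonal is unlikely to manage that in 15 minutes, and the secondary, which could cluster receptors extensively, only arrives after fixation.

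At 15 minutes, our EGF-bound receptor is mostly in early endosomes. Could we already have lost its label? Substantial lysosomal degradation generally takes longer, and antibody that dissociates inside an endosome can still be fixed and stained. Back on ice, traffic stops again, and the brief acid wash removes surface antibody while the internal pool stays protected. The unwarmed wells show us whatever the strip leaves behind.

So we should expect clearly more internal signal with EGF than with vehicle, plausibly severalfold after background subtraction, appearing as bright cytoplasmic puncta. Vehicle wells should sit modestly above the unwarmed wells because of basal uptake and any antibody contribution. We can run the comparison as planned.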